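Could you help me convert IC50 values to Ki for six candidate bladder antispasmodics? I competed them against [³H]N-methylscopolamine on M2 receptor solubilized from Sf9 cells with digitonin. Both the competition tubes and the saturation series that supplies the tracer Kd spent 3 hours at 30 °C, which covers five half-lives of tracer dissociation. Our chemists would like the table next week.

Repeat both assays at about 15 hours before converting anything. In this preparation, tracer binding overshoots at around 20 minutes, then sinks to a level that holds from 9 to 21 hours. Your readings fall on that descent, so both inputs to Ki may be biased. The sites apparently shift slowly to lower affinity, which dissociation half-lives do not reveal. Confirm that binding, with and without competitor, agrees at 9, 15, and 21 hours, and extend if necessary. A steady, nonzero level argues against continuing inactivation. Calculate Ki from those settled values.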